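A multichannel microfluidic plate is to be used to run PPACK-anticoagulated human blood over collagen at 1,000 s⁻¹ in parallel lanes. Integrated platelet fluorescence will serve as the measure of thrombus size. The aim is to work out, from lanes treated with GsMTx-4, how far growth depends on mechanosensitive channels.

Each lane's signal comes from growth supported partly by P2X1. GsMTx-4 lowers P2X1 calcium responses about 40% in washed platelets, so its effect here may include P2X1 inhibition.

Let V be the vehicle signal and G the signal with 2.5 µM GsMTx-4. Then 1 − G/V counts every target.

To exclude P2X1, block it on both sides, an approach that works for thrombus volume under these conditions. Let N be the signal with 1 µM NF449, its antagonist, and C that with both drugs. Then 1 − C/N tests action beyond P2X1. Run all four lanes per donor and report both fractions.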